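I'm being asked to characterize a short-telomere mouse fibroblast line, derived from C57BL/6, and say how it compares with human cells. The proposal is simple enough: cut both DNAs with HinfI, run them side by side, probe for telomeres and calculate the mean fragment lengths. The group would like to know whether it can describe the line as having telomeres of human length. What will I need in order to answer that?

I should sequence the telomeres of both lines before agreeing to that description. In this mouse background, a gel mean can be about 10 kb greater than the sequenced median, whereas the human discrepancy can be nearer 5 kb. Identical smears can therefore hide mouse repeats that are shorter by very roughly 40%. I can't assume that percentage for our cells, since the human comparison extends no further than one pair of lines. Sparse HinfI sites in some mouse subtelomeres are the probable cause, but my choice doesn't depend on that being right.

I'll use NanoTelSeq, which reads the repeat tracts directly and picks up very short ones that pulsed-field gels miss. That means preparing 10–20 µg of high-molecular-weight DNA per line, or 1–10 µg each if I multiplex. To curb truncation bias, I'll order the reads longest first and keep those longer than the running median telomere length plus 100 nucleotides.

The gel can stay for watching major shortening over passages. I'll write "human-length" only if the sequenced lengths support it.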